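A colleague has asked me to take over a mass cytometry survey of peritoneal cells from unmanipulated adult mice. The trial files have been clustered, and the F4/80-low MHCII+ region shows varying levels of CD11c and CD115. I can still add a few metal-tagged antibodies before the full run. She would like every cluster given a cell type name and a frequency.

Naming clusters from CD115 would be quick, but changing the detector does not change the biology. Cells in this region that carry both CD115 and CD11c include monocyte-derived macrophages and apparent conventional dendritic cells. Even a tidy cluster could hold both, and labeling it "macrophage" would hide those dendritic cells. I cannot rely on CD64, which does not discriminate here, or CD206, which only partly does.

The antibody I need is anti-RELMα, applied after cold surface staining, fixation and permeabilization. An aliquot treated identically but lacking that antibody will define background. I will pull out the double positives by hand in each mouse, annotating RELMα+ events as macrophages and RELMα− events as dendritic cells. Cells with CD115 alone remain macrophages, and those with CD11c alone remain dendritic cells.

To trust the new conjugate, I want signal in the CD115+ CD11c− cells and essentially none in Ly6C+ monocytes. The lineage evidence is slim, so my dendritic cell label stays provisional, especially for anything Ly6C+. Testing Flt3L dependence would strengthen it.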